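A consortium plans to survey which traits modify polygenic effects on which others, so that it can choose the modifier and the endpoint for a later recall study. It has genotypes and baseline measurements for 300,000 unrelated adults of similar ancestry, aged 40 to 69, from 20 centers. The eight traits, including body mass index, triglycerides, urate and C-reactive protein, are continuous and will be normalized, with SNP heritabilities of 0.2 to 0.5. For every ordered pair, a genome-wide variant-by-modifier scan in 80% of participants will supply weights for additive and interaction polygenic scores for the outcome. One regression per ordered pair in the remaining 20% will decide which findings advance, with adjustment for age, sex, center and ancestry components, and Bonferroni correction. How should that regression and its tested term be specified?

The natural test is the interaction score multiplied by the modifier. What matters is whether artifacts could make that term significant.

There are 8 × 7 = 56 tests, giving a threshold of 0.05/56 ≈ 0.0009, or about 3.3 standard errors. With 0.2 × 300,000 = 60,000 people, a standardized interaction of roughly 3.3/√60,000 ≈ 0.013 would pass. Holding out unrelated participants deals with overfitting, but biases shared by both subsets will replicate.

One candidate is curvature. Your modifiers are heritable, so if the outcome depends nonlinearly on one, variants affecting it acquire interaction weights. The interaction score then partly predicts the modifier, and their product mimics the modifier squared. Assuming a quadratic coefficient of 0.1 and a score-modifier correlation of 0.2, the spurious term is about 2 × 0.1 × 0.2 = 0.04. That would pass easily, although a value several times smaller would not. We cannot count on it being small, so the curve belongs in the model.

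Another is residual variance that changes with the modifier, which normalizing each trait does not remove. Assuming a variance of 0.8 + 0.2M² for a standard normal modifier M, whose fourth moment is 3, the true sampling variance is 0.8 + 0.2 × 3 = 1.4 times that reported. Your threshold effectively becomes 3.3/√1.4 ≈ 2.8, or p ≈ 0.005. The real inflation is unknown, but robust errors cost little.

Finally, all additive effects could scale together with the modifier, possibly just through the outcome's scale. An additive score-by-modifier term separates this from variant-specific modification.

That still leaves the ordering your recall study depends on. Could a real interaction appear in the wrong direction? Imagine that urate modifies genetic effects on triglycerides, while you test triglycerides as the modifier. Measured triglycerides then contain a genetic value times urate. Once the interaction score learns that genetic value, your product contains its square times urate, which predicts urate automatically. This shifts the coefficient itself, so neither replication nor better standard errors will help.

The tested term should instead be the interaction score multiplied by the modifier's own additive polygenic score, trained in the same 80%. Both factors then come from genotypes alone. Keep the measured modifier as a spline main effect, alongside both outcome scores and your covariates, and use robust errors at 0.05/56.

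Read each pair's two tests together. Significance in only one favors that ordering without establishing a causal effect. The cost is power, especially for poorly predicted modifiers, so simulate null and one-way effects on your genotypes to confirm calibration and see which negative results are informative. I am fairly confident that this will advance fewer backward pairs, although it will miss some real ones.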